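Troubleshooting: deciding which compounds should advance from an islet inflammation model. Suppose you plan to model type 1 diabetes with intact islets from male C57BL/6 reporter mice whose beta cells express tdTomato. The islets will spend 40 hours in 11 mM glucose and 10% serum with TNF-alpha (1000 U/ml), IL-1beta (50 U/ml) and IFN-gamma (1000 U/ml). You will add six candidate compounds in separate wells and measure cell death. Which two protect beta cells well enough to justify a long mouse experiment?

Count living beta cells and living non-beta cells separately before ranking anything. This cytokine treatment kills about half of the islet cells, and both populations contribute to the loss. A compound could therefore lower total death by sparing non-beta cells, and you would take it into mice for the wrong reason.

1. Distribute equal numbers of size-matched islets among vehicle, cytokines alone, and cytokines with each compound. Include each compound alone, and repeat with independent islet preparations.
2. At 40 hours, collect the islets and their medium. Disperse the islets and pool them with the shed cells, so that detached cells are represented.
3. Stain with a viability dye such as FVS520. Add a known number of counting beads after the last wash to check cell recovery.
4. Run the samples on a flow cytometer. You should resolve living tdTomato-positive cells, living tdTomato-negative cells and dead cells. Confirm that a heat-killed sample falls in the dead gate.
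5. For each living population, calculate cell number as its events multiplied by beads added, divided by bead events. Divide that number by the matching vehicle count to obtain survival.
6. For each compound, subtract beta-cell survival with cytokines alone from beta-cell survival with cytokines plus compound. Do the same for non-beta cells.

Do not try to sort the dead cells by type. Dying beta cells lose tdTomato, so a dead cell without the reporter could belong to either population. Avoid ranking by the beta-cell percentage among survivors too, because it can stay flat while both populations shrink.

If you soften the cytokine dose, repeat the counts, since selectivity at other doses is unknown. Advance the two compounds that most consistently raise living beta-cell numbers, and leave out any whose benefit is confined to non-beta cells.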